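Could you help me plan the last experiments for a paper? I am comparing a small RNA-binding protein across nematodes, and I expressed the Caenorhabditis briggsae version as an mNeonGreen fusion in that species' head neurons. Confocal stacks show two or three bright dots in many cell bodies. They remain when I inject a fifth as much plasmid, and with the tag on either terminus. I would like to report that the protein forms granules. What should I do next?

First find out whether the tag makes the dots. Although monomeric in vitro, mNeonGreen alone forms largely immobile foci in C. elegans neuronal cell bodies, prominently when overexpressed and more weakly from a single copy. Diluting the plasmid and switching termini both keep the fluorophore, so both can keep the artefact. The evidence is limited and comes from C. elegans, so check it in your species.

1. Express unfused mNeonGreen with the same promoter, matching expression level, neurons and age. Compare the size and frequency of foci in unsaturated images.
2. Rebuild the fusion with monomeric EYFP, which stays diffuse on its own in C. elegans neurons. Confirm that it carries A206K. Avoid mCherry, which also aggregates.
3. Compare the two fusions at similar expression, ideally from a single copy or the endogenous locus.
4. Check the dots against a granule marker or antibody staining.

Report granules if they survive the swap at near-native expression, are absent from the matching tag-only control and agree with the marker. Until then, call them possible tag aggregates.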